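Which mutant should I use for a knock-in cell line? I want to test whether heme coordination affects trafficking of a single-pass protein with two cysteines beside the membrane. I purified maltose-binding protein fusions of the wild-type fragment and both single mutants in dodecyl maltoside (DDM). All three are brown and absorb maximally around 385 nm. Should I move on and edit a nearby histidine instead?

Keep both cysteines on your list. A detergent can disrupt one of two thiolate bonds without releasing heme. Your wild type may already have lost the bond that a mutation would remove, making all three samples look alike.

Before ordering editing reagents, divide a batch of wild-type membranes. Extract for an hour at 4°C with either 1% freshly prepared Triton X-100 or 2% DDM. Clarify, then run amylose columns in 0.1% Triton or 0.2% DDM, eluting with 10 mM maltose. Blank each scan with the corresponding elution buffer.

A Soret band split between roughly 370 and 450 nm points to two thiolates. If Triton reveals that pattern, repurify both mutants beside the wild type in Triton. A substitution that collapses the pair into one band is your editing candidate, even if the protein stays brown. Check coelution by gel filtration, since free hemin also absorbs near 385 nm, and verify thiolate binding by electron paramagnetic resonance.

This detergent effect is sparsely documented, and coordination inside cells will need its own evidence.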